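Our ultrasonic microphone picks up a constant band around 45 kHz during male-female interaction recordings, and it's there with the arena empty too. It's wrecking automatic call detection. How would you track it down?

A steady 45 kHz band is most likely a switching power supply or light driver, including the camera's infrared illuminator. Next come ultrasonic occupancy sensors, monitors and other nearby electronics, then electrical noise in the recording chain. Keep a live spectrogram running at fixed gain and work through these steps.

1. Cover the microphone with a thick, closed container or dense padding, without touching the membrane. If the band drops substantially, it is airborne. If it doesn't change, go to step 4.

2. Switch off the room lights, then unplug the illuminator, camera, monitors and chargers one at a time, since standby leaves power supplies running. Confirm the culprit by reconnecting it, then replace it or move it outside.

3. If the band remains, sweep the room with the microphone, which is quite directional at this frequency. Check ceiling sensors and ventilated rack blowers. Occupancy sensors often keep emitting with the lights off, so ask facilities to disconnect them or fit passive infrared ones.

4. For electrical noise, record on a laptop running on battery with other peripherals disconnected. Try another cable and USB port, and separate microphone leads from power leads. If the band follows you to another room, borrow a microphone or interface to find the faulty part.

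5. If nothing matches, change the sampling rate, staying at 250 kHz or above. A band that moves suggests aliasing or noise generated by the digitizer.

If you can't remove an airborne source, put the arena in a solid enclosure lined with acoustic foam, with power supplies outside.

For existing recordings, apply the narrowest notch filter that removes the band, perhaps 44 to 46 kHz, and check for a harmonic at 90 kHz. Most courtship calls will survive, but those crossing the notch may be split and counted twice. Keep the originals, filter all groups identically, and check detection against a few hand-scored minutes.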